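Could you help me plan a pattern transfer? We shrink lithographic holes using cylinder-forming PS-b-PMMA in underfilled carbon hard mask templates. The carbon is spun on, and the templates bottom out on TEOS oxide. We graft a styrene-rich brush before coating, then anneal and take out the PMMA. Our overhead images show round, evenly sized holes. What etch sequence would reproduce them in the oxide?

The usual choice is a quick descum sized for the brush, followed by a fluorocarbon etch, but that can underestimate the polymer about tenfold. Your brush may render the carbon PS-wetting without overcoming the oxide's preference for PMMA. The oxide then becomes lined with PMMA blocks, whose PS halves build up underneath the cylinder. An apparently finished hole can thus sit on a plug tens of nanometers tall.

Start by annealing lamellar PS-b-PMMA at 1.25 times its period on blanket carbon and oxide, with and without brush. Assuming PS lies uppermost, islands show PS preference and holes show PMMA preference. Check that reading against bare oxide, which prefers PMMA.

Above all, get a TEM cross section after PMMA removal. The evidence for plug size is narrow, so you need your own value. Divide it by your in-hole oxygen etch rate, add overetch, and make sure the mask can tolerate that time. Run the oxygen plasma directionally, follow with the fluorocarbon etch, and strip the mask to inspect the openings and their widths.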